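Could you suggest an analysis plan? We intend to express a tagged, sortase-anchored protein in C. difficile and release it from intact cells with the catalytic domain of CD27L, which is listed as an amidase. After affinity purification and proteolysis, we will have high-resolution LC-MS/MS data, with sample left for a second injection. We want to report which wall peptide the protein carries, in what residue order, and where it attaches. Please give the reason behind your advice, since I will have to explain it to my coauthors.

Plan to read the order from fragment ions. Stems on protein released this way lack L-Ala and begin at D-Glu, so amidase-based predictions are 71.037 Da too heavy per stem. You can still get a perfect match to the wrong structure, because a tetrapeptide without its first alanine has the formula of an untrimmed tripeptide.

1. Build a candidate list of monomers and dimers, each with and without L-Ala.

2. Terminate the protein's peptide at the sorting-motif threonine and add each stem mass. Expect the strongest signal at +372.164 Da, comprising Glu, meso-diaminopimelate (mDAP) and Ala. Look for weaker coeluting forms at +301.127 Da (no alanine), +358.149 Da (ending in glycine) and +673.292 Da (a dimer with one alanine).

3. Fragment the main form. Losing Glu (129.043 Da) while keeping Ala leaves y ions at +243.122 Da and puts Glu first. An accompanying 89.05 Da loss supports alanine at the C terminus. An untrimmed tripeptide has Glu inside it, and is predicted to shed Ala (71.037 Da) or Ala with Glu (200.080 Da) instead. Use ions that agree and cannot arise from the protein's own residues.

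4. Fragment the alanine-free form to confirm the attachment site. Look for threonine-containing y ions bearing only mDAP (+172.085 Da), which the main form may not give.

Tell your coauthors that the equal masses are a matter of arithmetic, while the missing L-Ala is established for one overexpressed, tagged protein in one strain. Step 3 checks it for yours. Its cause is unknown: CD27L might cut after L-Ala, or the cells' hydrolases might trim the products. Your spectra won't identify the enzyme responsible, and the D and L labels come from known wall chemistry. The plan works under either explanation.

Report Glu first if the Ala-retaining Glu loss and the 89.05 Da loss both appear, and L-Ala first only if the untrimmed pattern replaces them. With conflicting fragments or only a precursor, report the composition and leave the order open.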